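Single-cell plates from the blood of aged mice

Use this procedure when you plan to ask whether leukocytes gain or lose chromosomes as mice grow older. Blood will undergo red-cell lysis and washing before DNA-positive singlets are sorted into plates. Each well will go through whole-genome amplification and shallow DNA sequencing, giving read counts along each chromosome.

1. Prepare and sort the cells as usual. Globin transcripts can persist in such wells and need scoring when RNA is sequenced, but this assay reads nuclear DNA, which neither enucleated red cells nor free RNA supply.
2. Filter wells on read depth and evenness of coverage, because poor amplification can mimic chromosome loss.
3. Correct binned counts for GC content and mappability, since both distort coverage.
4. Call copy numbers and compare ages with no globin adjustment, using mice as replicates because cells from one animal are not independent.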